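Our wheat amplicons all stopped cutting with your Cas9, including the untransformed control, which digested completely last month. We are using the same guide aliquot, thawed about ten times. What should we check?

The guide has most likely degraded, since ten thaws give RNase plenty of chances to get in. With the untransformed control failing too, this run says nothing about editing. Try a fresh aliquot or newly made guide first.

The next suspect is Cas9 that has lost activity through warming or repeated freezing, followed by a change in the reaction, such as buffer without magnesium or too much unpurified PCR product.

You can separate these in an afternoon. Digest purified control amplicon with old and fresh guide, each with the current and an unused Cas9 aliquot, all in fresh buffer. Whichever replacement restores cutting identifies the culprit. If all four cut, blame the old buffer or DNA preparation. If none does, sequence the amplicon to confirm the target and PAM, especially if you changed primers or cultivar, as wheat homoeologues can differ there.

For a 20 microlitre reaction, preincubate about 2 pmol each of Cas9 and guide for 10 minutes at room temperature, add 100 ng of a roughly 1 kb amplicon, and give it an hour at 37 °C. Treat with proteinase K before loading, because Cas9 holds on to the cut ends and can hide cleavage.

Store the new guide in single-use aliquots at minus 80 °C. If you need genotypes meanwhile, sequence the amplicons directly.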